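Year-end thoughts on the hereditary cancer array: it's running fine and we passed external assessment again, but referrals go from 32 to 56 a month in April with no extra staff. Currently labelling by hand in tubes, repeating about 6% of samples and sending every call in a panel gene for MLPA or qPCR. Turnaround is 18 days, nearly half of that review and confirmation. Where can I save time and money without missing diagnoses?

My best saving is in review and confirmation, followed by batching. At 56 referrals, 6% repeats is only three or four samples a month, so that comes last.

1. I'll audit past calls against confirmation results by probe count, log ratio and array quality. Classes that always confirm could be reported directly after formal validation. About 60 without a failure only supports a false-call rate below 5%, and 300 below 1%.
2. I'll keep confirming single-exon, borderline, mosaic and pseudogene-affected calls, especially PMS2. Documented benign variants and artefacts can skip confirmation. Calling thresholds stay unchanged to protect sensitivity, and wherever confirmation goes, I'll need another sample identity check.
3. I'll use a curated call database and report templates to speed up clean negatives, with a fixed weekly MLPA run and common kits in stock.
4. I'll move labelling to plates with master mixes, multichannel pipettes and plate-compatible cleanup, verified on known positives. Assuming eight-packs, up to two slides weekly covers referrals and repeats. A robot is unlikely to pay at this volume.
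5. I'll sort repeats by cause and catch poor DNA before labelling.

I'll run the old and new rules together in February and switch in March if no reportable variant is lost, aiming for 12 to 14 days. Any class with too little evidence stays on confirmation.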